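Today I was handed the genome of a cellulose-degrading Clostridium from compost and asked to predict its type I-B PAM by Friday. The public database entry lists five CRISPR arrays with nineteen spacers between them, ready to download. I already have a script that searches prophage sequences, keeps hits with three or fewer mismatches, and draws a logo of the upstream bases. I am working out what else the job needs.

That is only about four spacers per array, so ragged end repeats could have shortened the database's consensus. Every spacer would then carry a piece of repeat. My script would reject true targets, and a piece at the 5′ end would push my upstream window past the PAM.

Before running it, I will orient the unique spacers, stack each repeat family's set from both ends, and tally the bases by column. Any nearly constant terminal stretch of several bases goes back into the repeat, up to where diversity starts. Once the internal repeats agree, I can search.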